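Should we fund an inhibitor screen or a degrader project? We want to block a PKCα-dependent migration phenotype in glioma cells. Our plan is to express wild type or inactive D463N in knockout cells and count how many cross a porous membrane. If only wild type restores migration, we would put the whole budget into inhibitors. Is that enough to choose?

Your whole budget rests on an asparagine at position 463. Besides abolishing activity, that substitution weakens ATP binding by roughly a thousandfold or more and slows the protein's responses to activation. D463H is just as inactive but is regulated much more like wild type. D463N could therefore fail even if migration needs only a non-catalytic function, which an inhibitor might leave intact.

Findings are mixed across laboratories, so check both mutants in your line. Measure migration with empty vector, wild type, D463H and D463N, matching protein to parental levels. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA, and trust most the mutant that tracks wild type.

Rescue by either means catalysis is dispensable in that setting and favors removing the protein. Watch for migration above wild type, since D463H could bypass a normal requirement. If both fail, measure ATP binding and then try acute inhibition, remembering that ATP-competitive compounds can also change conformation. Hold the budget until you have this comparison.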